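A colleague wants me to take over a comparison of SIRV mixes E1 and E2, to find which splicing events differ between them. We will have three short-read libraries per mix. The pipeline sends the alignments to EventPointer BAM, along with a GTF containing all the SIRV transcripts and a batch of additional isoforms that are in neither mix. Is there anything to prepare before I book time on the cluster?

I should keep the GTF as it is and run the pipeline as written. The additional isoforms gave me a moment's pause, because they would matter with rMATS. That program builds candidate events from the annotation, so unexpressed isoforms create extra candidates and can greatly lengthen the significant list. The additions are a mixture of real events and structures absent from the RNA, and a stringent P value still lets some false ones through. For an rMATS job, I would compare full and expressed-only annotations and inspect the split reads behind calls unique to the full run.

These alignments are going to EventPointer BAM, however. Its counts of true and false calls hold steady when surplus isoforms are added, and with this sort of annotation it makes fewer false calls than rMATS. Pruning would gain me nothing, and accidentally removing an expressed transcript would only make the reference worse.

The practical cost is runtime, roughly 30 times that of rMATS. I'll book a long slot and submit E1 against E2 with the existing GTF.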